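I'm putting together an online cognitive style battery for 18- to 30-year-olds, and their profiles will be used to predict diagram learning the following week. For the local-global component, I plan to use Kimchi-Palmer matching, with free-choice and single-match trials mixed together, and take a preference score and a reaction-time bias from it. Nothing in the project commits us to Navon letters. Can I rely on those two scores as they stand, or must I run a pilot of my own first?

Yes, you can rely on them. In young adults tested online, both scores repeat well over a week, and that is your population, format and interval. Build the task as follows.

1. Prepare 32 free-choice trials, in which one option matches the reference figure locally and the other matches it globally.
2. Mix them randomly with 32 single-match trials, in which only one option matches, at either the local or the global level.
3. Show the reference for 250 ms, a blank for 250 ms, and then both options until the person responds.
4. For preference, code global free choices as +1 and local ones as -1, and take the mean.
5. For single-match bias, subtract the median correct global reaction time from the median correct local reaction time. Positive values indicate a global advantage.

The mistake to avoid comes when you trim the battery. If you correlate scores from odd and even trials, single-match bias may give only about 0.4, and you will be tempted to drop it. Yet its correlation with itself a week later is about 0.7. An uncorrected split-half tends to underestimate full-length reliability, and with so few trials even the length-corrected value is imprecise, so neither is a ceiling. Blocked Navon reaction-time bias tends to look better within a session but retests at only about 0.4. Swapping it in would cost you the more repeatable score. It would also change what you measure, since the two biases have little or no positive correlation.

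Keep to these exact scores, because matching accuracy and free-choice reaction time repeat no better than Navon. A later edition with a different design, age group or longer delay would need its own check, with 60-75 people tested twice and 1,000 bootstrap resamples of participants for both the split-half and retest correlations.

For this edition, skip the reliability pilot and include both scores.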